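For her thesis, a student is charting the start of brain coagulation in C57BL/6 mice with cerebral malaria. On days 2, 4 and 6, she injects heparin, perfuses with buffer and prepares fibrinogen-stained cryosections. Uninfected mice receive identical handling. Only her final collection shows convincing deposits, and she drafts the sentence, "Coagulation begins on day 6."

1. What has she actually dated?

She has dated deposits that resist flushing. Earlier coagula travel and dissolve. Heparin inhibits their formation, and perfusion probably sweeps them away.

2. Don't her controls protect her?

They cannot, because losing loose clots simply makes infected brains resemble healthy ones.

3. What should she do instead?

She should omit heparin and film fluorescent fibrinogen in living infected and uninfected mice from day 2, scoring travelling and lodged aggregates separately. Since washout is only inferred, she should then perfuse those brains and check what sections retain.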